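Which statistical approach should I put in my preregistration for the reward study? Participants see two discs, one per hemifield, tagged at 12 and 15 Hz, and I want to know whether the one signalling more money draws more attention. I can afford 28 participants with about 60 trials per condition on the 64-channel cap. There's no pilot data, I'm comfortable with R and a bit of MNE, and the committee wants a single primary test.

I'd preregister a two-sided cluster-based permutation test over all electrodes, at alpha 0.05, on a single reward modulation map per participant. Flicker responses peak contralaterally, but attention effects can lie in either hemisphere. It's uncertain where yours will fall, so fixed contralateral or peak electrodes could miss it.

Most of the work is in fixing how that map is calculated:

- Cross reward with side and frequency within participants, and counterbalance any reward colours across them, so that value isn't confounded with the stimulus.
- Mirror the electrodes for right-hand discs so that contralateral and ipsilateral sites line up across sides.
- Take a target-free window starting 500 ms after the reward cue or flicker onset, whichever is later. Two seconds works well because it holds whole cycles of both tags.
- Average trials aligned to flicker phase within each condition, then take the Fourier amplitude. This suppresses ongoing alpha, which matters at 12 Hz, but still check that any effect peaks narrowly at the tag. Equalize trial counts, since noisier averages inflate amplitude.
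- At every electrode, calculate (high - low) / (high + low) for each frequency and side, then average the four values. Each tag is compared with itself, so baseline differences between 12 and 15 Hz cancel.
- Set exclusions in advance, for example gaze shifts beyond 1.5 degrees or fewer than 30 clean trials per condition, and say whether you'll replace excluded participants.

Use MNE's permutation_cluster_1samp_test, specifying the electrode neighbours, a cluster-forming threshold of p < 0.05 and at least 1,000 sign flips. Estimate the effect's size by choosing each participant's electrodes from the other 27.

If independent, comparable data locate the modulation itself, you could instead preregister that region, run t.test(index, mu = 0) in R, and report the mean with its 95% confidence interval. With 28 people, that gives 80% power for about dz = 0.55, or 0.48 one-sided if a reversed effect wouldn't interest you. Cluster power needs simulation. Present either as a sensitivity analysis for a budget-limited sample, which needs no pilot, and acknowledge that smaller reward effects could be missed. A mixed model is better for secondary questions about learning across trials.

Before registering, record yourself or a colleague once and run the whole pipeline, checking the flicker with a photodiode. A 120 Hz monitor gives both tags equal on and off periods.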